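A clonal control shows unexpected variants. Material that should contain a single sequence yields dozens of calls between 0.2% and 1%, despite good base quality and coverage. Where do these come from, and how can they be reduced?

These are most likely RT and PCR errors, which get good quality scores because the sequencer reads the miscopied molecules correctly. Sequence two independent preparations and compare the calls.

- Calls that differ suggest copying errors. Use more template, fewer cycles and a proofreading polymerase.
- Recurring calls near primers, read ends or homopolymers suggest systematic artefacts. Trim adapters and primers, then mask persistent sites.
- Alleles matching other samples indicate contamination or index hopping. Use fresh reagents and unique dual indexes.
- Excess G-to-T changes suggest oxidation, so shear more gently or fragment enzymatically.

If the control is virus grown from a clone, some variants may be real, so compare it with the plasmid. Otherwise, this background is normal. Require 2 to 3% in both replicates, or use unique molecular identifiers to go lower.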